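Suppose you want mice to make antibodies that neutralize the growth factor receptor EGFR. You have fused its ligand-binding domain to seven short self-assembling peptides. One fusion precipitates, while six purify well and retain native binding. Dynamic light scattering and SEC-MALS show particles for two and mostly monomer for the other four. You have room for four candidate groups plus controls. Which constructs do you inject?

Drop the one that precipitates, and give some places to the apparent monomers. Requiring particles feels rigorous, but a fusion can look monomeric on both instruments and still be substantially more immunogenic than unfused antigen. Perhaps weak oligomers form in crowded tissue, or perhaps the peptide engages antigen-presenting cells. Neither idea is proven.

Two measurements may catch what sizing misses. On a surface plasmon resonance chip bearing a binding partner, compare each fusion with equimolar unfused antigen about six times, looking for dissociation that is slower by more than the scatter. If you can spare mice, inject comparably labeled fusion and unfused antigen into opposite footpads and image the popliteal nodes for at least 72 hours, since the first day's ranking can reverse.

The evidence for both hints is thin, so exclude nothing on them. Choose varied peptides known to assemble, breaking ties toward small or shielded scaffolds. Then immunize beside unfused antigen with identical boundaries, dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers, and see whether any screen anticipated the winner.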